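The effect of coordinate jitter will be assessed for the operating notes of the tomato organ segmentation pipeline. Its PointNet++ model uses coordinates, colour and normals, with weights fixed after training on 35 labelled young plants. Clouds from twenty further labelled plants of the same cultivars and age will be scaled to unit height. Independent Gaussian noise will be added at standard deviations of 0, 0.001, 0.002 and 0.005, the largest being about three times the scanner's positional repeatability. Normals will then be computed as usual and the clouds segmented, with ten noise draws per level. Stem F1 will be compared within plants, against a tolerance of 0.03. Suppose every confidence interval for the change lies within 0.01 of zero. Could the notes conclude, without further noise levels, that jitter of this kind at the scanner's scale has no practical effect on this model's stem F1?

A flat result is only informative if the noise reaches the features the model relies on. Normals are the likeliest weak point, because small displacements among close neighbours can tilt a fitted surface considerably, especially on a thin stem. Had they been carried over from the original clouds, they could have concealed real sensitivity. Here they are computed after the noise is added, so that route is tested. Colour stays intact and may help the model cope, but positional jitter would leave it intact in use too.

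Do the levels cover the scanner's scale? Its repeatability is about 0.0017 of plant height, which falls between the two smaller nonzero levels. On a plant 30 cm tall, that would be half a millimetre, against 1.5 mm for the largest addition. The scans already contain their own noise, but independent variances add, so the top level still raises the total to a little over three times the original. Scaling comes first, so the perturbation is not accidentally shrunk afterwards.

I also see little room for a real loss to hide in the scoring. Stem F1 is not propped up by abundant, correctly labelled leaf points as overall accuracy would be. The twenty plants were not used in training, and each serves as its own reference. Ten draws steady each plant's estimate, and intervals within 0.01 of zero exclude an average change even a third as large as the tolerance. That is positive evidence of a small effect.

Higher levels would eventually reveal where segmentation fails, but the notes make no claim about that. Intermediate levels would matter only if performance dipped and recovered between the tested ones, which is implausible for a score averaged over many points and random draws.

I would therefore write the conclusion with confidence and add no levels. For this model, on young plants of these cultivars, independent Gaussian jitter up to 0.005 of plant height, about three times scanner repeatability, has no practical effect on mean stem F1.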